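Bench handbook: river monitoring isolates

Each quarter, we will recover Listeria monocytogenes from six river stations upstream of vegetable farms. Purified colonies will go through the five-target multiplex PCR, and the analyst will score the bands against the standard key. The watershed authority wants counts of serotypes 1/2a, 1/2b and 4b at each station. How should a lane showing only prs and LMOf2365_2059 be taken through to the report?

Most analysts would call it 1/2b, perhaps after restreaking and rerunning it. However, ST782 strains of serotype 4b and some 1/2a strains give those bands every time, because their markers no longer match their antigens.

1. Log the profile as provisional. These strains occur in surface water, and the proportion of mistaken calls isn't established.

2. Accept it if independent typing places the isolate in an established 1/2b clone such as ST5, where the key holds.

3. Otherwise, sequence it and cluster it with references of known serotype by core-genome multilocus sequence typing (MLST). Disregard the software's PCR serogroup, which repeats the error.

4. Alternatively, use both O and H antisera with known controls. O separates 4b from 1/2b, and H separates 1/2a from 1/2b.

Will this work? Yes, both routes correct this error and agree with each other, although agglutination can be hard to read. Cheaper substitutes are less certain. Seven-locus MLST should flag the known clones but is unproven as a separate screen, and extra PCR targets can themselves be gained or lost. Use step 3 or 4, and report anything outstanding as "1/2b PCR profile, serotype unconfirmed."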